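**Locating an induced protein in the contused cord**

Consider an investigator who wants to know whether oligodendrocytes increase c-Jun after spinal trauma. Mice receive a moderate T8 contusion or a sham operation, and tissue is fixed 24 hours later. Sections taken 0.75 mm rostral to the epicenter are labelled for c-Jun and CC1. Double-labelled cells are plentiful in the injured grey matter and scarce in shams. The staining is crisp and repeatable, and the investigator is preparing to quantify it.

The cells of interest lie in freshly injured grey matter, where neurons can become CC1-positive. Shams cannot reveal this change, and crisp staining does not rule it out. If neurons form a fraction f of CC1-positive cells, measured c-Jun positivity is f × N + (1 − f) × O, where N applies to those neurons and O to true oligodendrocytes. An apparent induction may therefore be wholly neuronal.

The essential remedy is to restain with SOX10 and NeuN, accepting only cells with both CC1 and nuclear SOX10 as oligodendrocytes. Estimate f by comparing CC1 and NeuN overlap in injured and sham sections at matched positions. Because trauma can reduce NeuN, also look for large bodies with large, pale nuclei. Recalculate c-Jun positivity per animal in each confirmed population and see whether the increase remains. Analyse white matter, where CC1 stays usable, separately.

These precautions rest on limited qualitative evidence, and the labelling's extent and duration are unknown. Without them, report c-Jun in unidentified grey matter cells that may be neurons.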